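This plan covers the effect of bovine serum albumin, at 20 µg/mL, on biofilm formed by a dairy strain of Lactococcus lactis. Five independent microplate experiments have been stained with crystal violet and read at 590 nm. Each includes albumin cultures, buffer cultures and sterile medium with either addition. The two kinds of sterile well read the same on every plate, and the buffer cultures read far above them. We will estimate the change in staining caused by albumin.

A crystal violet reading counts all the dye retained in a well, including any held by added protein. This causes trouble when protein raises the staining of sterile wells, because that extra background may be smaller in a culture, and subtracting it can then imitate inhibition. Here the sterile albumin wells match the sterile buffer wells. There is no extra background to subtract, so ordinary blank correction is appropriate and either blank will give essentially the same answer.

We will average technical replicates within each plate and subtract the matching sterile mean from each culture mean. The corrected buffer value will then be subtracted from the corrected albumin value, giving one difference per experiment. We will report the mean of the five differences with its 95% confidence interval and a two-sided paired t test.

The buffer cultures stain strongly enough for a reduction to be visible. The figure will include the raw readings, and the methods will state that the sterile controls agreed. No further background analysis is planned.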